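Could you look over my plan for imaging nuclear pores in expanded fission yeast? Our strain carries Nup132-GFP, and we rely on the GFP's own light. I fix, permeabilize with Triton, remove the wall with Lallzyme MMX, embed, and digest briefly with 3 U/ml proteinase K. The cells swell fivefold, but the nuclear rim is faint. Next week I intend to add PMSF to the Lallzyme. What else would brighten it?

Leave the PMSF out. Lallzyme does contain a weak protease, but with so little proteinase K, that activity appears to do part of the homogenization. Block it and your cells are likely to stay small or stretch unevenly. Recover brightness this way instead.

1. Drop the Triton before wall digestion. Detergent costs signal itself and may give Lallzyme access to GFP. Without it, Lallzyme costs very little fluorescence.
2. Add 0.05% fresh glutathione to the gel mix to scavenge polymerization radicals. More only softens the gel.
3. Measure your proteinase K by tyrosine release from casein, since even new stock can fall well below its label. Divide 3 U/ml by the active fraction to get the nominal dose, and digest for 30 minutes at 37°C.
4. Confirm that cell width and nuclear diameter both still grow about fivefold.

The warning about PMSF rests on qualitative evidence from one laboratory, and the mechanism is inferred. You can check it by splitting a fixed culture, giving one half PMSF, and comparing those two dimensions.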